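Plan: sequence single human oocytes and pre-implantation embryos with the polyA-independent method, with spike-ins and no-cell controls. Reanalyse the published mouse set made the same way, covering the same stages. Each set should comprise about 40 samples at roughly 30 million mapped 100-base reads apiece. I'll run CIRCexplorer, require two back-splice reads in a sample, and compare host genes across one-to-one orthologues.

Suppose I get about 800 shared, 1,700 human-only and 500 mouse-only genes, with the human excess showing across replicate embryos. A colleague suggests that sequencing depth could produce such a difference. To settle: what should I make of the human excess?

The totals are about 2,500 human and 1,300 mouse host genes, nearly a twofold difference. Depth matters with a two-read threshold, but detection rises less than proportionally with reads, so the human set would probably need at least twice the effective depth. Sample numbers, stages, read lengths and mapped reads are all matched. Spike-ins and ribosomal RNA consume some reads, but would have to take about half the useful mouse reads to explain the gap, which is unlikely with a shared protocol and easily checked.

Handling could also act unevenly. Zona removal and washing can damage cells or leave cumulus material, while any freezing or prolonged culture can degrade linear RNA and enrich circles. Tube walls adsorb RNA, costing the smaller mouse cells proportionally more, and PCR cannot restore lost molecules. However, oocytes and early embryos are unusually rich in RNA, and sporadic damage or carryover fits poorly with an excess recurring across embryos. Comparable spike-in recovery, linear gene detection and clean blanks would make these explanations weaker still.

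Among the reagents, lysis detergent should release both RNA forms, and the primer's random bases can prime either species' circles. Reverse transcriptase can switch templates or copy a circle repeatedly, and PCR duplicates can turn one molecule into two reads. Both sets undergo that chemistry, however, and CIRCexplorer's requirement for annotated splice boundaries removes most chimeras. These effects are unlikely to supply 1,200 extra genes.

The human excess is therefore most likely real, and depth is a poor explanation. Longer human introns rich in inverted Alu repeats offer a plausible mechanism. Downsampling to equal unique exonic reads, using orthologues expressed and well annotated in both species, should preserve a clear excess. Individual human-only genes should still be described as undetected in mouse, since the 500 mouse-only genes and 1,700 human-only genes will include rare circles missed by sampling.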